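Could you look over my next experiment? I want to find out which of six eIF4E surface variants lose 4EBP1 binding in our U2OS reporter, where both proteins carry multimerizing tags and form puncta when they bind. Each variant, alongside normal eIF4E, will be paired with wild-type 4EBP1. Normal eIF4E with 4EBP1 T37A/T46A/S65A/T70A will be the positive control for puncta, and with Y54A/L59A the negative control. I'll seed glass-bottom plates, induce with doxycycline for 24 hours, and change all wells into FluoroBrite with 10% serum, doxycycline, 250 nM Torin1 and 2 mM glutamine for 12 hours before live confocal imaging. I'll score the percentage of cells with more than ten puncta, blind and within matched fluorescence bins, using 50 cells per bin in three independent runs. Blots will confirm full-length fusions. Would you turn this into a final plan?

Your positive control cannot be phosphorylated at the four mutated sites, whereas the wild-type 4EBP1 paired with your variants can. In serum, that could let the control form puncta while mTOR suppresses binding in every test well. However, 250 nM Torin1 should largely remove that difference, and normal eIF4E with wild-type 4EBP1 will show directly whether it has. That pairing is also the properly matched reference for the variants.

Twelve hours of Torin1 will probably reduce translation and may lower reporter levels, but every well receives it after a full day of induction, and you compare cells within matched fluorescence bins. Those bins also keep a poorly expressed variant from looking like a nonbinder, while the blots cover truncation. Endogenous 4EBPs could compete for the reporter, though serious competition would be evident in the reference wells. Clustering driven by the tags alone should appear with Y54A/L59A. The remaining limit is that multimerization may sustain puncta despite a modest drop in affinity, so I would be less sure that a positive variant binds normally than that a negative one is impaired. That is acceptable for a question about loss of binding.

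Run the experiment as written. Seed the six variant pairings, the normal pairing and both controls on glass, induce for 24 hours, and change all wells into your supplemented FluoroBrite with Torin1 for 12 hours. Image live at fixed settings, then score blind the percentage of cells with more than ten puncta, using 50 cells per bin. Treat the three runs as your replicates, and call a variant binding-deficient in this reporter when its fusion is full length and its score consistently falls from the normal pairing toward the negative control across matched bins.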